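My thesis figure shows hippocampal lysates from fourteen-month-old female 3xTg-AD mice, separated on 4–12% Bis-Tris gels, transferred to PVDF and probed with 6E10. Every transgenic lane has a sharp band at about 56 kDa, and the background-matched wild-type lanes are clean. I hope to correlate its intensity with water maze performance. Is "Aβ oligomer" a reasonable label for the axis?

Hold that label until you have blotted hippocampus from a tau-only mouse, such as rTg4510, which shares your P301L mutation. Wild-type lanes cannot separate the contributions of human APP and human tau, and 3xTg-AD expresses both. Mutant tau brain without human APP can yield a 6E10 band near 55 kDa, possibly tau itself, though this is known only from PS19. Match age and extraction, and verify by tau blot that the control holds at least as much human tau. If the band appears there, omit it from your Aβ correlation pending identification.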